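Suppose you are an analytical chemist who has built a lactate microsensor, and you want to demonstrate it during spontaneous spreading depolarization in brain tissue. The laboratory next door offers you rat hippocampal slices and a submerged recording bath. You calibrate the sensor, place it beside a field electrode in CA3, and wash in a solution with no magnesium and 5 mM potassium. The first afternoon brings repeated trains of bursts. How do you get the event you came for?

Most people would ask for younger rats and improve the perfusion. Neither is likely to help, because submerged rat slices in this solution mostly produce seizure-like activity, even at three weeks old with both faces perfused. You need to change the animal or the chamber. Use mouse slices with flow above and below, and you can expect spreading depolarization in around 80% within an hour. Leave out the flow underneath, and expect nearer 20%. If rats are all you can get, move your sensor to a true interface chamber.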